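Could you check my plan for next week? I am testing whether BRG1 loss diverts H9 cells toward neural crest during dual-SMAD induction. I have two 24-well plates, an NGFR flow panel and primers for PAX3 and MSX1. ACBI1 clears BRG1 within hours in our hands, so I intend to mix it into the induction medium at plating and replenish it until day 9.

Start 0.5 µM ACBI1 24 hours before induction, confirm BRG1 loss at plating, and keep dosing through day 9 against matched DMSO. Despite fast degradation, dosing at plating can miss the crest shift, possibly because BRG1 or its chromatin effects linger into the decision.

Then find your cells' sensitive window with two series. In one, begin on day 0, 1, 2 or 3 and treat to the end. In the other, begin on day −1 and wash out on those days. Judge both against the pretreated, continuously dosed wells.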